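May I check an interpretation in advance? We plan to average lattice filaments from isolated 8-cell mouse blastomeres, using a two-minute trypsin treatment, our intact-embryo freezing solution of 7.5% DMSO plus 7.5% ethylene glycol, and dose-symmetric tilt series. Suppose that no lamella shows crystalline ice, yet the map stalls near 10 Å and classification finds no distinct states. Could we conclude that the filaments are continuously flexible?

That argument needs the preparation to be as good as it can be, and yours has only been shown to clear a minimum, with a formula designed for something larger. Wherever an additive both preserves a sample and dims its signal, proof of preservation leaves the dimming unexamined. The lost information is then easily read as a property of the sample.

A 35 µm blastomere requires much less cryoprotectant than an 80 µm embryo, probably because heat escapes more quickly. What you add beyond that still reduces contrast between filament and solvent. Imprecisely aligned rigid particles give a blurred average, much as flexible ones do, and faint particles are also harder to classify. You would risk overstating the motion. The filaments might really be flexible, and the resolution lost to cryoprotectant alone is unknown, but this result couldn't separate the explanations.

Bring the dose down to its limit before interpreting the map. For these cells, 2.33% of each agent vitrifies reliably and 1.75% does not, so you are planning about threefold too much. Incubate for 3 minutes at 1.75% each and 3 minutes at 2.33% each, then plunge well-separated cells, ideally within ten minutes of starting dissociation. Compare with 7.5% on the same microscope, matching thickness, defocus and particle number. If cryoprotectant is the limitation, the 2.33% map should be sharper.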